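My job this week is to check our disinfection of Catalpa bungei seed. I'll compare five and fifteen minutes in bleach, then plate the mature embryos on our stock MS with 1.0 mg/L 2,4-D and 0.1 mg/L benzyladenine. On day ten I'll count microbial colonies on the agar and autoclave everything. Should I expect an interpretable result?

This is a default callus medium, and defaults can fail in a particular species, costing the cultures. Here, for unknown reasons, it does. Mature embryos give only brown, dying callus on it. Someone wanting embryogenic tissue would use MS with 1.5 mg/L benzyladenine and 0.2 mg/L naphthaleneacetic acid, then take the green callus through DKW and back to MS.

That matters only if the callus is scored or needed afterwards. Mine is neither. Bacteria and fungi will show on the sugary agar whether or not the explants brown, and both treatments share the medium. I expect a usable comparison, probably with fewer contaminated plates after the longer soak. I'll use the stock medium and count on day ten.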